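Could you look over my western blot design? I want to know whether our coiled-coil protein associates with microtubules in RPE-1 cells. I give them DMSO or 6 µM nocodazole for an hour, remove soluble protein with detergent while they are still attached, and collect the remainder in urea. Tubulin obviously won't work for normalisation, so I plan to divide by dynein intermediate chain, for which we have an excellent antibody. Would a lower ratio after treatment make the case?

Drop dynein as the denominator, and load equal cell equivalents instead. Your residue includes nuclei, and nocodazole can drive dynein onto the detergent-resistant nuclear envelope. Its band then rises, making an unchanged candidate look depleted. Dynactin, BICD2 and LIS1 can rise too, so avoid those substitutes.

Your candidate's own change is likewise its gain on other retained structures minus its loss from microtubules. Confirm that tubulin falls, then stain candidate and dynein with and without drug, before and after extraction. Inspect the nuclear rim, since recruitment may differ between cell lines.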